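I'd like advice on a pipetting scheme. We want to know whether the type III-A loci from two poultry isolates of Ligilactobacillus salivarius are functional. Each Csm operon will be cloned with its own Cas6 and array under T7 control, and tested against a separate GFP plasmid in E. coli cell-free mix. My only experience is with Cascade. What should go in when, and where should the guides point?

People often worry about guide processing in a foreign extract, but each construct brings its own Cas6.

I'd think harder about habits carried over from another enzyme. In a yes-or-no screen, an unsuitable order of addition and a broken enzyme can give identical answers, and what suits a familiar enzyme may not suit a new one.

With Cascade, making the complex first improves repression. With L. salivarius Csm, it can remove repression entirely, and no one has established why. You could label both loci defective when both work.

Add everything at time zero: 1 nM effector plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Read from then on for 16 hours at 29°C, with nontargeting and template-strand controls. Point several guides at the early part of the GFP message, as the sparse evidence suggests that late sites can miss real activity. Even on this schedule, record a negative as inconclusive and try other early sites.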